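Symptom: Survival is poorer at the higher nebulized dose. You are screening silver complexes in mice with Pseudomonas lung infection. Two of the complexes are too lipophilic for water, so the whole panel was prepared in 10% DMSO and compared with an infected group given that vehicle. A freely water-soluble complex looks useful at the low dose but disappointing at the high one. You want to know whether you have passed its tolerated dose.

Retest that complex in sterile water before lowering its dose. DMSO appears able to wipe out most or all of a soluble silver complex's high-dose benefit, turning the dose response backwards. Your vehicle control shows only what DMSO does without drug.

Run both doses in water, alongside bridging arms of the same doses in DMSO, and give each vehicle its own concurrent infected sham. If you can afford only one bridge, choose the high dose. Subtract the matching sham's survival from each arm's survival. Then calculate benefit in DMSO minus benefit in water at each dose, with a confidence interval.

A clearly negative value at the high dose implicates the formulation. In that case, keep soluble complexes in water and rank the panel only within each vehicle. A wide interval settles nothing, even when the shams look alike. If an insoluble complex shows the same decline, check its toxicity to airway cells and consider nanoparticles before discarding it.

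Support for this explanation is limited and the mechanism is unknown, so let the retest decide.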